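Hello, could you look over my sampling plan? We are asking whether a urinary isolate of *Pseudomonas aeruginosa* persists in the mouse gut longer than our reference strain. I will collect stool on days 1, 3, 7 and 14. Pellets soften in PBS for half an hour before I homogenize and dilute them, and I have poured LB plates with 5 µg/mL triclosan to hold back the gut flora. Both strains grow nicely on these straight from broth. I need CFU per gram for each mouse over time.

Your half-hour soak in PBS comes just before triclosan selection, and that sequence can hide living *P. aeruginosa*. Either treatment alone is tolerated, which is why your test from broth looked fine. Together they can cut culture counts by about a quarter to three quarters, and fecal counts sometimes by tenfold or more. Since strains are affected unequally, one could appear to clear early while still present.

Here is what I would do.

1. Pour Vogel–Bonner minimal (VBM) agar without triclosan and use it for the whole time course. This is the change that matters most, and it lets you keep the soak.
2. Rehearse before using any mice, as this effect rests on one laboratory's work and little animal data. Split three independent cultures of each strain between PBS and LB, at your real timing and temperature. Plate on plain LB, VBM and LB-triclosan. Divide each selective count by its plain count, and accept only a combination near one for both strains.
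3. Spread stool from uninoculated mice on VBM to make sure their flora is suppressed.
4. On sampling days, weigh each pellet, soften and homogenize it in 1 mL of PBS, and dilute serially, 20 µL into 180 µL. Plate several dilutions.
5. Verify that neighboring dilutions differ about tenfold. On triclosan, a lawn can be followed by an almost bare plate, apparently because recovery depends on density. No single factor corrects that.
6. Work out CFU/g as colonies × dilution factor × homogenate mL ÷ (plated mL × stool grams).

Should you need the plates you have poured, use LB broth for the soak and every later step, keep the tubes cold, and move quickly. Validate that route with spiked stool first, because it is only established for pure cultures. Do not assume plain saline is safe, since the mechanism is unknown.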